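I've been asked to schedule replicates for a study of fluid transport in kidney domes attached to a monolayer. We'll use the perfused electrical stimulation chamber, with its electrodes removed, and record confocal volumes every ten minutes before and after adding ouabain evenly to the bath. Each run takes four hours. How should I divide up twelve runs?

I'm inferring transport from the size of something anchored in a mobile sheet. A stimulus that sets the sheet travelling can change that size mechanically, and replication would only repeat the error. Under a DC field, migration makes kidney domes deflate when they would otherwise inflate, probably by breaking their rims. In that case I'd need to reserve runs for finding an inhibitor dose that stalls it.

But electrotaxis needs a field, and this chamber has no electrodes. A uniform drug supplies no directional cue either. All twelve runs can go to the ordinary comparison. I'll use six independent cultures, pair ouabain with vehicle in random order, normalize each dome to baseline, and count cultures as replicates.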